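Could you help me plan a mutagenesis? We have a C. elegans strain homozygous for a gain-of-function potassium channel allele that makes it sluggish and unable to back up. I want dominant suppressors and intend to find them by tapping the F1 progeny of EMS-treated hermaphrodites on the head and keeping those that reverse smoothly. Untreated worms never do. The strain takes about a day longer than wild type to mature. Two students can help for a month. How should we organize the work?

The standard protocol treats late L4s or young adults, and its weakness here is that an F1 can reverse perfectly without passing the trait on. Guanines ethylated by EMS do not always mispair at the first replication. Late treatment lets mutations arise partway through F1 development, apparently reaching nerve or muscle while missing the germline. With adult parents, expect most candidates to be dead ends. Treat at about L2, when many germline divisions still lie ahead.

1. Run a timing pilot. Wild type is L2 about 16–24 hours after feeding at 20°C, but yours will probably lag. Because it already moves poorly, use the pause in pumping to identify the first molt.
2. Bleach a large culture, let the eggs hatch overnight without food, and feed all the larvae at once.
3. Apply EMS, with your usual precautions, after the first molt. Look for worms about one-third of adult length. L1s and L3s will do, but a pale vulval crescent marks an L4, which is later than ideal. Exclude even eggless adults.
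4. Share the parents among many plates and have the students test F1s across the entire brood. Very early treatment can cut broods by about a third. Large jackpots are uncommon, because delayed fixation usually limits a mutation to a few siblings.
5. Single several reversing animals from each positive plate, as some will be sterile. Record only one independent line per plate.
6. Tap-test each F2 brood. Roughly three-quarters should reverse if the mother was heterozygous. A fully suppressed brood can come from a homozygote and need not mean contamination. A brood with no reversers probably came from a mosaic.
7. Calculate candidates with reversing F2 divided by fertile candidates, and move treatment earlier if the value is low.

Mosaicism is inferred from failed inheritance, and the ranking of larval stages rests on limited evidence. You can check it in your strain by comparing independent heritable lines per treated parent.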